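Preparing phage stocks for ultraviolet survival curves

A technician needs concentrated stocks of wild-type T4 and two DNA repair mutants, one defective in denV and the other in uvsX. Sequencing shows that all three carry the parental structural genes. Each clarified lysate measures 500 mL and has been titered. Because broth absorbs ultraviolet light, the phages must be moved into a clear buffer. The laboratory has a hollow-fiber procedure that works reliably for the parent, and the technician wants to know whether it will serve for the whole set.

The decision depends on how the particles are built. T4 heads lacking both the vertex protein gp24 and the decoration protein Hoc can lose infectivity during hollow-fiber processing even though the membrane retains them. The evidence is limited, but it justifies using size exclusion for such strains until a pilot shows that enough phage survives pumping.

Here the structural genes are parental. The mutations affect how DNA is handled inside the infected cell, and the particles have ordinary heads. The established procedure is therefore appropriate for all three strains.

1. Clean the cartridge and flush it with the final buffer, so that neither cleaning solution nor an earlier phage enters the stock.
2. Record the lysate volume and save a small sample for the starting titer.
3. Circulate the lysate at the pressure and flow used for the parent, reducing it to about 50 mL. Keep the return line submerged to prevent foaming.
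4. Add buffer at the rate that permeate leaves until the usual number of exchange volumes has passed through. This removes the broth components that would shield the phage from ultraviolet light.
5. Drain the concentrate, rinse the circuit with a little buffer and pool the two. Measure the combined volume.
6. Plate the starting sample and product in replicate on the same day. Record recovery as (product titer × product volume)/(starting titer × starting volume).
7. Refrigerate the stock, clean the system before the next strain, and retiter before irradiation.

The technician can plan on roughly the parent's fractional recovery for each mutant. A strain that grew to a lower titer will give fewer phage in total, so the finished stocks should be diluted to a common titer before the survival curves are measured.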